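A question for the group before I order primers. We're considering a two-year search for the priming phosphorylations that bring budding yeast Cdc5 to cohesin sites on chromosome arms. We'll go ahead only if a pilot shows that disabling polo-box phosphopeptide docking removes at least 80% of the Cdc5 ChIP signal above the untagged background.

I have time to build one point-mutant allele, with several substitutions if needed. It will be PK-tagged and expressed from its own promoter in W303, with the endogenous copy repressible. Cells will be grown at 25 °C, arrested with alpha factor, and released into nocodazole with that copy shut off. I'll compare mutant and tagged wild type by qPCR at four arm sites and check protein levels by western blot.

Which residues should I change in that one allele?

We need an allele that removes phosphopeptide docking almost completely while leaving the rest of the protein working. A leaky mutant could miss the 80% threshold and kill a good project, while a misfolded one could pass and cost us two years.

The obvious choice is H641A with K643M, which removes the two side chains that grip the phosphate, equivalent to H538 and K540 in human Plk1. Could that leave some docking? The groove also contacts the neighbouring residues, and clustered cohesin might make weak binding count. We can cover that risk by changing W517, equivalent to Plk1 W414, which recognises the serine just before the phosphorylated residue. Phenylalanine is a conservative replacement there. The older W517F V518A L530A combination is less attractive because it alters more hydrophobic packing while leaving the phosphate contacts in place.

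We should also ask what else we might disrupt. The polo-box domain binds partners such as Dbf4 through a separate surface that needs no phosphate. Mutating that surface or deleting the domain would make signal loss uninformative about priming, so we leave it alone. The three groove substitutions should spare it and the kinase domain, growth at 25 °C favours folding, and our western will reveal any serious loss of protein.

Could the setup mislead us? Alpha factor does more than synchronise, since G1 cells destroy Cdc5, which helps clear the endogenous protein once its synthesis is off. Nocodazole removes spindles, but it also holds both strains with cohesin uncleaved, so the mutant's later mitotic defects should not distort the comparison. The PK tag could affect binding, but the wild type carries it too. None of this changes our choice.

So we build cdc5 W517F H641A K643M, checking the numbering against the W303 sequence as we design the primers. I am confident that this will disable canonical phosphopeptide docking, and fairly confident that it will do so selectively. Whether the arm signal depends on that docking remains for the pilot to tell us.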